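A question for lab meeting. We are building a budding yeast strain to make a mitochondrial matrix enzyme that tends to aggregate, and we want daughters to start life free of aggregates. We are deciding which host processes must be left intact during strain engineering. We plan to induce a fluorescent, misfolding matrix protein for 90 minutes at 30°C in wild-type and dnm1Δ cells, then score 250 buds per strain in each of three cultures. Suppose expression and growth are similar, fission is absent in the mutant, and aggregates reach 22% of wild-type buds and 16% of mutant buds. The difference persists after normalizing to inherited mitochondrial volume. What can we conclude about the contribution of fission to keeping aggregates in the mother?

The counts amount to about 165 positive buds out of 750 in wild type and 120 out of 750 in the mutant. At first sight, losing fission improves retention. Three cultures give limited precision, but I will take the difference as real and ask what produced it.

The protein is first made and imported. Similar expression and growth argue against a smaller supply or a very different time for buds to fill. An import defect is possible, but nothing here points to one.

Once inside, the protein can remain soluble, be degraded or aggregate, and small aggregates can merge. This is where the strains could differ before any retention takes place. Without fission, continuing fusion joins the mitochondria into a connected network, so material that would have formed separate deposits might collect into fewer, larger ones. Equal expression does not guarantee equal numbers of aggregates.

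Those aggregates then either stay or cross the neck, and the chance of a positive bud depends on how many could cross. As an illustration, four aggregates per mother, each escaping independently 6% of the time, give about 22% positive buds. Two aggregates, each escaping a little over 8% of the time, give about 16%. The mutant could thus have cleaner buds while retaining each aggregate less well. Normalizing to inherited volume addresses how much mitochondrion enters the bud, but leaves this ambiguity untouched.

Finally, a focus in a bud might have formed there during the 90 minutes of induction. A snapshot would score that as failed retention even though no aggregate crossed the neck.

My reading is that most buds lack visible aggregates without fission, but these numbers establish neither the size nor the direction of its contribution to retention. I would leave DNM1 intact for now and make one further measurement, filming both strains after induction is shut off to score the fraction of existing maternal aggregates that enter the bud. I am confident that the bud percentages alone cannot settle this, while merging into fewer deposits is only my leading guess at why they differ.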